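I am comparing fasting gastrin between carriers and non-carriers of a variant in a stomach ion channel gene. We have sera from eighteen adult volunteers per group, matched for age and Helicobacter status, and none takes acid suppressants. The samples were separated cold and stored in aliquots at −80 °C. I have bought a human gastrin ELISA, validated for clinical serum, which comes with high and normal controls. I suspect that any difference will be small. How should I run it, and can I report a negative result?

You can use the kit as directed and report whichever result you get. Negative results from human gastrin kits need extra proof when the serum comes from another species, such as mice, because human standards cannot show that the animal's hormone is being detected. Your samples are human serum, the material for which this kit was validated, so its routine controls are enough.

1. Confirm from your records that fasting times were comparable. Note which forms of gastrin the kit measures, so that you can name them in your report.

2. Thaw one aliquot per volunteer on ice and mix it gently. Leave the others frozen in case you need repeats.

3. Run everything in duplicate. The volunteers take 72 wells, standards and blanks take about 16, and the two supplied controls take four, so one plate is sufficient. Code the samples and intersperse the groups.

4. Fit the standard curve as the manufacturer specifies. Accept the run if both controls fall within their stated ranges. Repeat samples whose duplicates disagree, and dilute and repeat any above the top standard. Decide beforehand how you will handle values below the quantification limit.

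5. Average each person's duplicates and take the natural log. Let d be the carrier mean minus the non-carrier mean. Its standard error is SE = √(s₁²/18 + s₂²/18), where s₁ and s₂ are the groups' standard deviations on the log scale. The fold change is exp(d), and its 95% interval is exp(d ± t × SE), with t taken at the Welch degrees of freedom.

6. Show the individual values with the fold change and interval. If the interval spans one, say that you detected no difference and use its limits to describe which effects remain plausible. Gastrin varies considerably between people, so a small effect may remain unresolved with groups of this size.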